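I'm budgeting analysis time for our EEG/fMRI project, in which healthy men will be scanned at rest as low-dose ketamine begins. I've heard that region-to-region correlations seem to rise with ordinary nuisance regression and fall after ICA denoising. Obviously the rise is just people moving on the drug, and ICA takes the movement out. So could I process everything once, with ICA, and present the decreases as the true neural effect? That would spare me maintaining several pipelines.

I should run three models on the same scans and drop the idea of presenting ICA alone as the truth. The reversal does happen, but I've been treating its explanation as settled. Ketamine probably introduces movement or physiological artefacts that get past ordinary regression and that ICA reduces. Yet the rejected components may contain neural activity too, in which case I could be deleting real increases or inflating decreases. A lone ICA result would hide how much rests on that choice.

Here is what I need to set up.

First, I'll fix 24 motion terms and a 0.01 Hz high-pass filter for every model. Model A adds our ordinary tissue regressors.

Second, I'll have a classifier such as FIX identify the noise components. Model B is A plus their time courses.

Third, I'll phase-randomise each of those time courses, repeating until its correlation with the original is under 0.1. Model C is A plus these surrogates, so it has exactly as many regressors as B.

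Fourth, I'll compute the Pearson correlations between regions, test infusion against baseline at one common threshold, and count significant increases and decreases for each model.

If all three lean the same way, I can report that direction. If B and C move away from A alike, I should suspect nonspecific signal loss from adding regressors. If only B moves, what the components contain matters. I expect that last pattern, since surrogates still leave mostly increases with ketamine. It would fit the removal of either artefact or neural signal, so I can't count it as proof of my movement story.

I'll budget for all three. If they disagree, with drug-related noise substantial or unknown, I'll try B first as my working analysis, show A beside it along with the surrogate check, and write that the direction depends on the clean-up.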